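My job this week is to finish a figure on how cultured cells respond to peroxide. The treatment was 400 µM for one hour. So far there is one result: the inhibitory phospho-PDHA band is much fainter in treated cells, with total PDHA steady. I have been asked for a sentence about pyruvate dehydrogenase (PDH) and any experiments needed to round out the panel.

I am tempted to write "consistent with activation," but I should expect inhibition. Reversible oxidation of three cysteines in DLAT, the E2 subunit, can suppress the complex even as PDHA loses its phosphate. Adding respiration would settle nothing, because peroxide can increase it through glutamine use.

The essential experiment is a direct activity assay. I will prepare mitochondria with phosphatase inhibitors, keep out reductants that could undo the oxidation, and divide each rate by protein content. Cell density and timing must match, since cultures can clear most of the peroxide within half an hour.

In parallel, I will block free thiols with N-ethylmaleimide at lysis, reduce with DTT, and label with PEG-maleimide, removing excess reagent between steps. DLAT bands that shift only with DTT indicate oxidation, which I will express relative to the unshifted band.

Findings vary between laboratories, so my assay has to establish whether this holds here. Meanwhile, my sentence is: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation."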